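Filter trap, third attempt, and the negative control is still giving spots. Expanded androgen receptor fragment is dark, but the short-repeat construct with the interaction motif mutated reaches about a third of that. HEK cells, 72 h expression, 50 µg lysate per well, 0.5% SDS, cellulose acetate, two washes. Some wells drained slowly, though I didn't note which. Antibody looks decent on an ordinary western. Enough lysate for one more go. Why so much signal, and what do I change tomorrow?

My best bet is overloading with too little SDS. Slow drainage suggests clogging, and a clogged membrane retains soluble protein too.

Tomorrow, bring the lysates to 2% SDS and 50 mM DTT and heat at 95°C for five minutes. Load about 2, 6 and 18 µg in 200 µl each, in duplicate, on pre-equilibrated 0.2 µm cellulose acetate. Wash five times with 0.1% SDS and note any slow wells. That uses only about 50 µg per sample.

Genomic DNA is the next suspect, so sonicate until the lysate pipettes freely before heating. Benzonase works poorly at your SDS concentration. Avoid a hard clearing spin, which would remove your aggregates.

Less likely, the control really aggregates after 72 hours of overexpression, perhaps because of the motif mutation. Include buffer alone and, if available, untransfected lysate. Signal from untransfected cells points to antibody background, so improve blocking and dilute the antibody. If the control disappears while the expanded fragment stays strong, it was nonspecific trapping. If it persists in freely draining wells with clean blanks, suspect real aggregates, and next time harvest at 24 to 48 hours alongside a short-repeat construct with the motif intact.

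Keep a little lysate for a western with the stacking gel attached, to compare expression and look for SDS-resistant material independently.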